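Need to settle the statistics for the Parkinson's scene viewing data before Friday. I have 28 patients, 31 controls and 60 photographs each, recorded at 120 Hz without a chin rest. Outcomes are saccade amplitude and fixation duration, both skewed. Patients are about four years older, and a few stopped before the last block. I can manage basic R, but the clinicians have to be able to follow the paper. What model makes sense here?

Use a linear mixed model on the log of each outcome, with random effects for participant and photograph. It handles the skew and unequal trial counts, and gives percentage differences that clinicians can read easily.

1. Keep one row per fixation or saccade. Set exclusions before comparing groups, typically events bordering blinks, fixations under 80 ms, saccades under 0.5 to 1 degree and trials with over 25% data loss.

2. Load lmerTest and fit lmer(log(duration) ~ group + age_c + trial_c + (1 | participant) + (1 + group | photo), data = d), with age and trial number centred and controls as the reference. Repeat for amplitude. If the fit is singular, drop the group slope.

3. Inspect the residual and Q-Q plots. Mild departures are fine. If logging overcorrects amplitude badly, use a Gamma model with a log link in glmmTMB.

4. Exponentiate the group coefficient and its confidence limits. A ratio of 0.88 would read as "patients' saccades were 12% smaller, adjusted for age". The emmeans package gives geometric means in degrees and milliseconds with type = "response".

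5. Keep the people who stopped early. Because stopping may reflect fatigue or severity, also rerun using only the blocks everyone completed.

6. Compare tracking loss and sample-to-sample noise between groups. Without a chin rest, tremor or dyskinesia can split fixations and create false small saccades, mimicking a disease effect. Look at raw traces from the noisiest patients and rerun without the worst recordings. I'd do this check first, as it could change your event detection.

7. If loss differs, even at low levels, also report the models with each person's percentage of invalid samples as a continuous covariate. Do this even if the disease causes the loss, since gaps may shorten measured saccades. A difference that disappears could still be real, but can't be separated from tracking quality.

If the models are still giving trouble on Thursday, take each person's median and run lm(log(median_value) ~ group + age), with the same loss check. That is defensible and should tell much the same story.

For the paper, show one dot per participant with group estimates and 95% intervals, and describe the method as "regression allowing for age and for repeated measurements of the same people and photographs".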